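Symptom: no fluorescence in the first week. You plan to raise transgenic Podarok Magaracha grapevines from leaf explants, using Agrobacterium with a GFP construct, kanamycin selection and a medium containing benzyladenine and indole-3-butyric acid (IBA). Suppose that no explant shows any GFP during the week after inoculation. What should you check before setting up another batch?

Troubleshoot the infection and the construct first, as you normally would. This medium does cause trouble in Podarok Magaracha, but later, when fluorescent callus persists under selection without yielding transgenic plants. That is the problem addressed by replacing IBA with about 0.4 mg/L indole-3-acetic acid. Your batch lacks even early expression, which the IBA medium supports, so the failure comes before shoot formation. Verify the construct, review the Agrobacterium culture and the inoculation and co-cultivation steps, and repeat the infection.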